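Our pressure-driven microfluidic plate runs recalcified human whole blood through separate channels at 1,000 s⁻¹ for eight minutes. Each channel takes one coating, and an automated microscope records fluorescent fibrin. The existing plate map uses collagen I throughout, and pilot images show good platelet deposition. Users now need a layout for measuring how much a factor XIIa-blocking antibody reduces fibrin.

1. Coat channels with 50 µg/mL collagen I, overlay half with about 500 pM tissue factor (TF), and block. Make collagen/TF the primary test. Although TF might seem to bypass factor XIIa, fibrin on immobilised TF can remain partly dependent on it, whereas collagen alone provides little fibrin to remove.
2. Titrate TF with vehicle and corn trypsin inhibitor (CTI, 40 µg/mL at collection). More TF brings onset forward, so aim for vehicle fibrin accumulating mainly in minutes four to eight.
3. On both coatings, run vehicle, antibody, CTI, 1 µM inactivated factor VIIa, and the two reference blockers combined. The combination should beat either blocker, showing that both pathways contribute.
4. Subtract inhibited from vehicle coverage for each donor and coating, then compare these differences. Report baselines, because percentages mislead near background. A larger drop with TF does not itself imply off-target activity.
5. Confirm that CTI reduces fibrin in your TF channels, since the evidence is limited and results vary between laboratories. If it does not, adjust TF before judging the antibody.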